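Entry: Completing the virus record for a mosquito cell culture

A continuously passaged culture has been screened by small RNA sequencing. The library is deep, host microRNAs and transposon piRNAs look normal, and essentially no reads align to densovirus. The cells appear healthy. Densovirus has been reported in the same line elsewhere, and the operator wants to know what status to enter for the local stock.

The only virus evidence here depends on the host making small RNAs, and nobody has assayed the stock for viral DNA or transcripts. That leaves its status open.

Cause: Silencing pathways do not necessarily process every resident virus. Infected stocks of a single line can range from abundant densoviral small RNAs to essentially none. Host RNA profiles demonstrate library quality only, healthy growth is compatible with infection, and resequencing cannot supply molecules that were never produced. Complete misses rest on few observations, so their rate is unknown.

Action:

1. Assay the local stock by PCR or RT-PCR, even for a routine record. This is the deciding step, and reports from elsewhere add reason to take it.
2. For RT-PCR, reverse transcribe total RNA with random primers. Use two viral amplicons and a host control, such as a ribosomal protein gene, plus positive and no-template reactions.
3. Distinguish transcripts from carried-over DNA with untreated, DNase-treated and RNase-treated samples. Score transcripts when the product survives DNase and disappears without reverse transcriptase. Score DNA when it survives RNase. Extracted DNA can also be tested by PCR.
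4. If any viral small RNAs turn up, display 18–23 nt and 24–32 nt reads separately by strand and genome position. A peak at 21 nt on both strands suggests double-stranded viral RNA is being processed. Localized, mainly antisense piRNAs may originate from integrated sequence.
5. Require both amplicons to agree. Where integration is suspected, test outside the region producing piRNAs, because the fragment itself may amplify.
6. Keep one field for infection status and another for small RNA response.

What to enter: With sequencing alone, use "undetermined; no viral small RNAs detected." After a confirmed positive PCR, use "infected," regardless of the library. Use "virus not detected" only when a direct test is negative and its controls have worked.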